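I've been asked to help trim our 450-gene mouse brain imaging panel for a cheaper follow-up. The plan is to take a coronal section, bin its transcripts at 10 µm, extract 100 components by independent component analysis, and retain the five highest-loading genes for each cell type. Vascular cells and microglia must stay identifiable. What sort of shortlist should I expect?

I would be ranking variables by their membership of a pattern, with the pattern estimated from very thin samples. Where each sample has only a few counts, companions seldom register together. That is probably what lets one variable take over a whole component, leaving the rest of its ranking close to noise.

My samples would be bits of cells, and my rankings would be gene loadings. Sorting always produces a top five, even when only the first means anything. So I should expect some lists with one real marker followed by four passengers. We could pay to keep the passengers and discard useful microglial probes, believing that they add nothing.

I need to choose the width before choosing genes. On a brain panel of a few hundred genes, bins as small as a cell can give components that are really single genes. At about 40 µm, scattered microglia and endothelial cells still come out with several genes apiece, so I'll begin there and also run 10, 20, 30, 60 and 90 µm. I'll count a gene as contributing when its loading is at least three standard deviations from the component's mean. Then I'll graph the fractions of components with one contributor and with no more than three, and draw the shortlist from contributors at a width safely above the upturn.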